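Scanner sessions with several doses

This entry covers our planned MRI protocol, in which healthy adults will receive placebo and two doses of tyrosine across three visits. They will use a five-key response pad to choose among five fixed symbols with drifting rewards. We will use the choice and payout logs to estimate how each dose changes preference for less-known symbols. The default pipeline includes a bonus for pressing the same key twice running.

Each keypress reflects learned rewards, uncertainty and earlier choices. In healthy adults given four drifting options, modelling repetition with a fading trace improves on a last-choice bonus and changes tyrosine's exploration estimate from roughly zero to a borderline decrease. Five options need their own comparison, since our estimates could move either way.

1. Estimate rewards μ with a Kalman filter, a running estimate suited to drift. Let U count distinct alternatives tried since each symbol's last selection, to represent unfamiliarity.

2. Zero all traces at each visit. After every press, update each by H ← H + α(chosen − H), with chosen being 1 or 0. This retains older choices.

3. Make probabilities proportional to exp[β(μ + φU + ρH)], giving consistency β, exploration φ and repetition ρ separate terms. Allow dose shifts in these and in α when free.

4. Fit with α = 1, the default, and with α free between 0 and 1. Change nothing else, so that differences are attributable to the trace.

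5. If the φ shifts disagree, test both models on simulated φ, ρ and α shifts, singly and together. Adopt the trace if it separates them and has better leave-one-out fit on the real data. Otherwise, report both sets of estimates.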